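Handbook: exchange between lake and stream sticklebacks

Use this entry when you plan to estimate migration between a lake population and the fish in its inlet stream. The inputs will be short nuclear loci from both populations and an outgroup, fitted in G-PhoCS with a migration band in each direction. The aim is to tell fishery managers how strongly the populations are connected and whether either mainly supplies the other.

A hasty report could name the lake as the source when a different seed would name the stream. In Heliconius and simulated pairs, G-PhoCS runs disagree on amount and direction above roughly one effective migrant per generation (Nm). Whether sticklebacks behave alike is unsettled, so start with these checks.

1. Launch three differently seeded runs on the same loci, because one chain cannot reveal disagreement between chains.
2. Convert each run separately, in both directions. Nm is the mutation-scaled migration rate times the receiving population's θ, divided by 4. The approximate threshold applies on this scale.
3. Compare the runs. Give consistent values below about 1 with their directions and credible intervals, since these lie outside the known trouble range.
4. Before naming a source at higher values, simulate one-way and equal exchange to match your data and settings. This tests whether the analysis finds a real direction and avoids inventing one.
5. Unless those higher values agree and both simulations pass, tell managers that gene flow is high and that its precise size and direction are unresolved.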